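Dear Anjali,

Until enough time has passed, a slow response and an absent one look alike. Cancer lines given an inhibitor of the enzyme MTAP can seem resistant on day six, when a sensitive line has already responded, yet succumb by day twelve, possibly after temporarily making more enzyme. Letting the fastest case set the deadline underestimates the rest.

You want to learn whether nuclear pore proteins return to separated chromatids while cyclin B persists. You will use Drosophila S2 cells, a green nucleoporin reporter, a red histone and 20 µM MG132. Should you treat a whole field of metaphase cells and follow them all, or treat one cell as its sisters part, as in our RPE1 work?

The second option lets RPE1, our fast line, set the timing. S2 cells are like the late-responding cancers: MG132 needs some 30–60 minutes in them, probably to get inside. Dosed at onset, they would destroy cyclin B and rebuild nuclei, and you might conclude that pore proteins return despite it. You can't extend anaphase as you would a growth assay, so the extra time must come beforehand.

Take the first option. Mark many metaphase cells, record a baseline, add 20 µM and image every five minutes for at least two hours. Keep those entering anaphase about 30–60 minutes after addition. Few cells underpin that window, so confirm that your selected cells stay condensed long after controls exit before scoring the reporter.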